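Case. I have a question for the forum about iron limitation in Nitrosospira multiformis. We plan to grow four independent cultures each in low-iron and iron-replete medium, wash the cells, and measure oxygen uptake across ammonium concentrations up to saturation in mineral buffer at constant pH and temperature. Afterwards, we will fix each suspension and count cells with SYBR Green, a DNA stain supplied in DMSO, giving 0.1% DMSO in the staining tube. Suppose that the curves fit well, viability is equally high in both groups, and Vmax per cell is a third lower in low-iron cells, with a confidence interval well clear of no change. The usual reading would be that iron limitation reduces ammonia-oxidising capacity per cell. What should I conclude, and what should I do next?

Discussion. Your result would support the usual reading unless something besides capacity changed either the oxygen uptake or the cell count, so I would examine each side of that ratio.

DMSO might draw suspicion because organic solvents and sulfur compounds can interfere with ammonia monooxygenase. Here, however, it meets the cells only after the rates have been recorded and the suspensions fixed, and both groups receive the same amount. It cannot have altered the uptake.

The cultures could have ended with different pH or nitrite levels, but washing and assaying in a common buffer removes those immediate influences. Constant pH also keeps the proportion of free ammonia the same. A change in substrate affinity would not explain a lower plateau in well-fitted curves that reach saturation, and equal viability argues against dead cells padding the low-iron count.

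Could iron limitation bias the counting itself? Starved cells may be smaller or carry less DNA and so stain more faintly. Missing those cells would raise their apparent rate per cell, which works against your finding. To create the effect, you would need to miss about a third of the replete cells selectively, or substantially overcount the limited ones, and nothing you describe suggests either.

Smaller cells, slower growth and fewer respiratory proteins could all contribute to the lower rate. These are consequences of iron limitation, however, and so are possible mechanisms for your result. They would matter if you claimed lower activity per unit protein or a defect in one particular enzyme, but your claim is about whole cells. Oxygen uptake is a reasonable measure of that, since ammonium is the only energy source you supply.

I would conclude, with good confidence, that iron limitation reduces maximal ammonia-oxidising capacity per cell by about a third under these conditions, as measured by oxygen uptake. No further control is needed for that statement. Go ahead and report the estimate with its confidence interval, using the four independent cultures per treatment as your replicates.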